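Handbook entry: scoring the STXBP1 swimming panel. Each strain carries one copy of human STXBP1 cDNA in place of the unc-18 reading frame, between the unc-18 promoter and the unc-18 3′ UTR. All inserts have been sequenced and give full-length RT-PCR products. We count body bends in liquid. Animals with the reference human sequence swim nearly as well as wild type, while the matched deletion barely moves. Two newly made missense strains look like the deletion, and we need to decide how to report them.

Score these strains against the reference in the existing layout.

1. Look at the reference strain first. A human cDNA between a worm gene's own promoter and 3′ UTR can be correctly inserted and transcribed yet act like a null, even when the protein can substitute at single copy. That concern arises when the reference sequence itself fails. For PTEN at daf-18, the working alternative is native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette retained downstream. Our reference animals swim well, so this locus already supplies enough activity and needs no rebuilding.

2. Confirm that each variant construct differs from the reference only at the intended codon. Changing a UTR, tag or cassette would confound the comparison. Use independent lines where available to guard against background mutations.

3. Grow wild type, deletion, reference and variants together, and assay them at the same age on the same day. Swimming changes with age and conditions, so old control values will not do.

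4. Include a known inactive variant if one is available. It should resemble the deletion, which checks that rescue depends on the human protein's activity.

5. Count bends over a fixed interval, blind to genotype, using animals from several plates. Treat plate means as replicates, because animals raised together share an environment.

6. Check that the gap between reference and deletion comfortably exceeds the variation among plates. That gap sets how small a defect you can detect.

7. Compare each variant with the reference humanized strain, since comparison with wild type would mix the species difference with the variant's effect. If the two new strains repeatedly match the deletion, report loss of function in this assay. Swimming alone cannot tell you whether the altered protein is unstable or inactive.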